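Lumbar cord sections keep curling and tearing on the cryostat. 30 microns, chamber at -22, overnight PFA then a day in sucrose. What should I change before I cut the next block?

Warm the chamber to about -18 °C first, since -22 is on the cold side for 30 micron fixed cord. Incomplete cryoprotection is the next suspect.

1. Let the block equilibrate in the chamber for at least 30 min. If briefly warming the face with a gloved thumb improves the next section, it is still too cold. If sections bunch or smear, go a degree or two colder.
2. Fit a fresh blade and clean the anti-roll plate, setting it parallel to and barely beyond the edge. Tears that recur in the same place usually mean a nick or debris.
3. Leave unembedded cords in 30% sucrose at 4 °C until they sink, ideally giving them 48 hours. Holes throughout the tissue indicate ice damage, which cutting adjustments won't repair.
4. Remove the dura, blot off the sucrose, and sit the cord in OCT for 30 min before freezing in isopentane on dry ice. Leftover surface liquid makes tissue pull away from the OCT.
5. Cut slowly and steadily, leaving a few millimetres of OCT to guide with a chilled brush.

Try the settings on spare thoracic cord before reaching L4 and L5. If intact sections still curl, collect them into PBS, where they usually unfurl, and stain them free-floating.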